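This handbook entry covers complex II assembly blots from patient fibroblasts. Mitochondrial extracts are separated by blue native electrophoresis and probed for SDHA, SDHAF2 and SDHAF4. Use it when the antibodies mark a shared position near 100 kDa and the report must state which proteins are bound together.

1. Load each purified protein alone, because disordered SDHAF4 forms oligomers that can mimic a bound partner.
2. Alongside, load verified, chilled candidate complexes, because SDHAF4 can make summed masses misleading.
3. Assign by measured position. If SDHAF4-bearing SDHA complexes run around 150 kDa, report "probably SDHA–SDHAF2, with separate SDHAF4 oligomers." Such oligomers remain inferred at natural expression.
4. Recheck positions on our gels, because findings elsewhere are mixed.
5. Before excluding membrane candidates, reproduce the extract's detergent and lipid or spike standards in, because both alter migration.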